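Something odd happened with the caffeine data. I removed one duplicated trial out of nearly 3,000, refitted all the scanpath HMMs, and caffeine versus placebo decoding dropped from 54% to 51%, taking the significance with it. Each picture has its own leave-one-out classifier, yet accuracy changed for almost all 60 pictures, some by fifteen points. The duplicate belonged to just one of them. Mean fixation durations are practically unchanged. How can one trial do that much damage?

The trial almost certainly didn't do it, and the refit probably did. With separate classifiers, removing it should affect only one picture. HMM fitting usually starts from random values, so refitting can change every model or renumber its states. Even with one seed at the top, deleting a trial shifts the random numbers for all later fits. At about 50 trials per picture, fifteen points is only seven or eight predictions. Even the average over 60 pictures can move a few points, which a permutation test on one set of fits cannot reveal.

The other candidate is that the deletion shifted labels against the data by one row. Check a few trial IDs beyond that point, and join labels by ID if they are off. Unchanged durations only argue against this if they were calculated by condition and clearly differed.

For the quickest test, drop the duplicate from the old fitted features and rerun just the classifiers. The other 59 pictures should be identical, unless there is shared preprocessing or random subsampling. If the old fits are gone, refit the current data with several seeds and look for similar swings.

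To help stabilise things, seed each fit from its trial ID and a run seed, keep the best likelihood from 20 to 50 starts, and order states consistently. Use fewer or shared states if that isn't enough. Then report mean accuracy over about 20 seeds chosen beforehand, with a permutation test of that mean respecting your participant design. Use the same shuffles for every seed, and check that they average near chance, since much higher suggests leakage. List every seed's accuracy and p too, calling the result fragile if significance varies. Until then, treat the caffeine effect as unconfirmed.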